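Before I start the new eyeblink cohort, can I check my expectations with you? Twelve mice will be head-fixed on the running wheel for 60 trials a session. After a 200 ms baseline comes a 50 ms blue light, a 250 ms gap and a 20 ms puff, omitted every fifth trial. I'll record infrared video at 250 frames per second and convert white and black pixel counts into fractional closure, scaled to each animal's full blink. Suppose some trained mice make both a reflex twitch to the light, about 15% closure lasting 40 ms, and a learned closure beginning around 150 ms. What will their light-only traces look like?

You should see two separate components: a small, brief bump just after light onset, then a larger, slower learned closure.

Taking light onset as zero, the trace will be flat through the baseline, rise to about 0.15 within a few tens of milliseconds, and settle back by roughly 100 ms. The second rise starts around 150 ms and should peak near 300 ms, when the puff would have arrived. That is 500 ms into your recording. The lid then reopens gradually, without the sharp puff-driven blink you see on paired trials.

Could the camera miss something as short as that twitch? At 250 frames per second you get a frame every 4 ms, so a 40 ms event spans about ten frames. That's plenty to show its rise, peak and fall, and 15% of a full blink should be a clear change in pixel count.

You'll have twelve light-only trials per session, and averaging them within each mouse should preserve both components. Mice without the reflex will simply stay flat until the learned closure begins.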